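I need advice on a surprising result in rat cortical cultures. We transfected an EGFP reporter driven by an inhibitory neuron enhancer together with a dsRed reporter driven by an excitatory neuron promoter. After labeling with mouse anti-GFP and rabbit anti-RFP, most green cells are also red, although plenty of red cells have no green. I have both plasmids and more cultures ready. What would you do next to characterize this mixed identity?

First find out whether those green cells contain any dsRed. A rabbit anti-RFP can recognize EGFP too, turning two separate populations into one double-positive group and one red-only group. How often this happens is unknown, but it would explain your whole pattern.

The decisive sample is a coverslip transfected with the EGFP reporter alone. Prepare a dsRed-only coverslip alongside it, and give both your complete staining protocol and usual exposures. Examine green cells of every brightness, since faint ones might hide the effect.

Should the EGFP-only cells turn red, leave out the rabbit primary on another coverslip. If the red remains, investigate the secondaries, filters and autofluorescence. If it goes, switch anti-RFP antibodies and test again. You can also detect anti-RFP with a far-red secondary, freeing the red channel to show native dsRed in the same cells, though weak expression may escape detection.

Recount with cutoffs that reject EGFP-only cells as red while retaining dsRed-only cells. Pursue mixed identity only if the overlap survives.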